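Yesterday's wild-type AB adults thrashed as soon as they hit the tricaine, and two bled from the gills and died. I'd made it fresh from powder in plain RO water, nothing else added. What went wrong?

Almost certainly the bath was too acidic. Tricaine is a methanesulfonate salt, and RO water has no buffering capacity, so even a normal dose can pull the pH down to around 4 or below. That burns the gills, which explains the thrashing and bleeding. It also leaves more of the drug in its charged, poorly absorbed form, so the fish take longer to go under.

Discard that batch and remake it:

- For a 4 g/L stock, dissolve 400 mg tricaine in about 98 ml water and bring it to pH 7 with roughly 2 ml of 1 M Tris, pH 9. Freeze aliquots protected from light.
- For the bath, add 4.2 ml stock per 100 ml of system water at tank temperature, giving about 160 mg/L.
- If you prefer making it fresh, dissolve 80 mg tricaine and 160 mg sodium bicarbonate in 500 ml system water.
- Either way, confirm that the final bath is pH 7.0 to 7.5 before a fish goes in.

If you still have yesterday's solution, a pH strip will confirm the cause, and it is more dependable here than a drifting electrode. Recheck your weighing and arithmetic too, since an overdose can also cause gill bleeding, and using stock as the bath gives 25 times the dose.

Try the new bath on one fish. It should slow down, roll over and stop responding to a tail pinch within about two minutes, with its gill covers still moving. Keep exposure to a few minutes, then move it to clean system water, where it should be upright within about five. If breathing stops, transfer it immediately and gently pipette water over the gills. Should a neutral, correctly dosed bath still cause violent thrashing, switch to another bottle of powder and a container that has never seen detergent or bleach.

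Rest yesterday's survivors for a week or two in well-aerated water, watch for gasping, and report the deaths to your facility vet.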